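A fungal geneticist would naturally assume that a strain with a repressible gene is normal until the repressor goes in. It grows well, after all, and makes the usual amount of transcript. But it can already be partly defective, possibly through lost native regulation, so repression reveals only some of the gene's importance.

An embryologist might equally assume that injected dextran just fills available space. In dividing nematode embryos, though, it concentrates around the spindle, for reasons still unknown. Use it to correct a protein's signal, and real accumulation can vanish. Both scientists have started measuring from a point already partway to the result.

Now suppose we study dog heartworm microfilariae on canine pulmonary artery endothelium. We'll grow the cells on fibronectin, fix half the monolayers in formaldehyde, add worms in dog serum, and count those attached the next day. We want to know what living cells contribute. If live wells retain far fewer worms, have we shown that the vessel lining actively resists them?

Ask where our zero comes from. We manufactured it, and a manufactured zero can shift far enough to turn a positive effect negative. The fixed layer stands where the engineered strain and the dextran stood. If fixation makes it adhesive, even indifferent live cells will seem to resist.

With Brugia malayi on human umbilical vein cells, aldehydes can raise binding at least tenfold, perhaps by exposing sites, while azide seems to change little. Even there reports are inconsistent, so for heartworm this is a suspicion to test.

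We can't claim resistance until we separate inactivation from surface modification. Run live, fixed and azide-treated layers together in matched serum. Give azide for two hours at 37°C, at the lowest dose that inactivates an intact layer, and wash five times. Verify inactivity and coverage at both ends of the assay, along with worm motility. If only the fixed wells bind more, put the difference down to fixation.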